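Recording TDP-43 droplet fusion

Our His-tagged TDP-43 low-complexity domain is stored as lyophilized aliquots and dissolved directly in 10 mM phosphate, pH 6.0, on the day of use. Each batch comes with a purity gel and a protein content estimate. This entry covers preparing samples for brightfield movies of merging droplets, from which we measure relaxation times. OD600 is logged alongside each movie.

1. Prepare about 40 μM protein, adding 20 and 80 μM samples if supplies allow. Fusion occupies a narrow window. Extra protein increases dense-phase volume at equilibrium, but around 100 μM these droplets can stall below a micrometer and merely stick.
2. Match the final pH, because more powder carries more purification acid.
3. Image at equal ages, since droplets change with time. Choose the sample with large droplets and the highest fraction of contacts that merge.
4. Do not choose by OD600, which reflects both size and number. A sample far above saturation can read as low as a dilute one.
5. Dilute clear or stalled concentrated samples twofold with the same buffer and watch for several minutes. Droplets may enlarge and cloudiness may rise, although fusion can require further dilution.
6. If additives are acceptable, try 20 ng/μL yeast RNA, which can restore fusion near 100 μM.
7. Follow thioflavin T fluorescence and film within its lag phase. Failure to fuse does not establish aggregation.

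These concentrations rest on limited observations, so rescreen whenever salt, pH, construct or preparation changes.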